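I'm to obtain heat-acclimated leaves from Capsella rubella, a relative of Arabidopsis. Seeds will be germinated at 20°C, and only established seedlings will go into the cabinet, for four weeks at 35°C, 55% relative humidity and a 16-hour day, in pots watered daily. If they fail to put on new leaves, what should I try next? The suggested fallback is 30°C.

Heat-inhibited germination is what most people would ask about, but these seeds will sprout in the cool. I notice instead that the cabinet will be very warm without being very humid. Air's appetite for water grows steeply with temperature, so an organism can dehydrate while standing on an ample supply.

These small plants would have to feed a vapor pressure deficit of about 2.5 kPa. If they couldn't, dropping to 30°C might rescue them partly by easing evaporation, and I'd wrongly record 35°C as too hot for the species.

Potted Arabidopsis needs at least 80% humidity for weeks above about 32°C, probably for this reason. Given that, it grows at 36°C, so its failure in drier air doesn't mark a heat limit. For Capsella this is only a suspicion, and I can't borrow the numbers as facts. My next trial will stay at 35°C and compare 55% with at least 80%, with equal light and watering and both variables logged at plant height. If the air is responsible, the humid group should make more leaves. I'll lower the temperature if that group fails too.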